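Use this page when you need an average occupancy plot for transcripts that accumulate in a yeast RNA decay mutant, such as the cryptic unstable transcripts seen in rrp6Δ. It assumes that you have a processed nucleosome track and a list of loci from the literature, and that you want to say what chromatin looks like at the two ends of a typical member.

Do not interpret the pooled plot until you have retested the list. A modest share of nonmembers can account for most of a feature. Skip retesting only if the list came from sensitive data comparable to yours.

1. Collect strand-specific RNA-seq replicates from wild type and mutant, matching your strain and medium, because responses vary with both. Scale to ten million mapped reads and average.

2. Score every locus by (mutant + 1)/(wild type + 1) at each position. The added ones prevent division by zero. Mark sustained rises of about twofold or more as confirmed, and vary the cutoff to make sure your answer holds.

3. If you can, segment the ratio with a hidden Markov model favouring long runs, to get calls independent of the list. Remove snRNAs, snoRNAs, rRNAs and genotype artefacts. Repair fragmentation by merging same-strand calls within 450 bp, or a gap set by RT-PCR. Limit noise by discarding calls under 100 nucleotides or in the bottom third of nonzero mutant coverage. Match to listed loci at 25% or more of either length.

4. Compare read depth and fold change in confirmed and unconfirmed loci, because failure is informative only with adequate reads. Leave faint loci undecided. Do not declare failures stable, as another nuclease may remove them.

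5. Always plot the whole list, confirmed loci and unconfirmed loci separately, since this shows where each feature comes from. Use 500 bp windows around each end, unscaled to preserve distances. Include coding and stable noncoding transcripts, whose 3′ dips show what contamination would look like.

6. Write your description from the confirmed loci, omitting features concentrated in the rest. Check surviving features for neighbouring genes and nuclease bias, which can also cause them.

7. Verify boundaries against independently mapped ends, because imprecise ends flatten real dips. Word a flat result as "no well-defined depleted region". Support for this pattern is limited, so repeat in another strain where possible and infer no mechanism.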